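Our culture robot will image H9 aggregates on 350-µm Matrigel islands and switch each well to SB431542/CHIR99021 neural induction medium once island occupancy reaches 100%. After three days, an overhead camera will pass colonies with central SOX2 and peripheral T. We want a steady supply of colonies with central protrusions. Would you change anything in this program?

Your 100% trigger selects the very condition that mostly yields domes. The camera would usually pass them, too, since domes tend to retain that marker arrangement.

Have the robot feed mTeSR1 the morning after seeding and induce that afternoon, while the islands are still partly bare. Occupancy of half or more is a usable starting setting, and wells already full should be flagged. Add a day-three confocal side view, and base acceptance on a localized rise from a flat base, with staining stored as a separate result.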